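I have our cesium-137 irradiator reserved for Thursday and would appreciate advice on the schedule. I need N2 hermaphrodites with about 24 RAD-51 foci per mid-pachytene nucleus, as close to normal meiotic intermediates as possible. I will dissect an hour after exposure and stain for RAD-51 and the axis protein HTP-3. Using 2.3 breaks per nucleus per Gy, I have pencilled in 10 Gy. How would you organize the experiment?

Plan on roughly 27 Gy. Your 10 Gy will probably give only half the total you want, because standard break yields overpredict induced RAD-51 foci about threefold. Those yields are inferred from crossover markers and mammalian cells. Fewer breaks may form than assumed, or some may be repaired quickly or without RAD-51.

1. Base the estimate on focus counts. Typical totals, including endogenous foci, are about 12 at 10 Gy and 25 at 30 Gy. Use dose ≈ (target − 5)/0.7, which gives 27 Gy for your target. Do not extend this far beyond 10 to 30 Gy.

2. Make Thursday a pilot at 0, 10, 20, 30 and 45 Gy. These starting values rest on one laboratory's work, and results elsewhere are mixed, so you need to check them. Irradiate 22 to 24 hours after L4 and fix one hour later. Score at least six gonads per dose across two biological replicates.

3. Stay within mid-pachytene, since premeiotic and late pachytene nuclei show fewer foci. Leave out the heavily stained apoptotic nuclei near the transition to late pachytene.

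4. Collect three-dimensional stacks at 0.2 micrometer steps and deconvolve them. Where foci run together, divide the track length by the mean diameter of one focus.

5. Trace the HTP-3 axes and split each into thirds. About 80% of foci should occupy the outer thirds, against 67% for an even spread. That preference persists through 30 Gy but is essentially gone by 60 Gy, so aim to stay at or below 30 Gy.

6. Read the dose for 24 foci from your own curve, then confirm it with a fresh batch of worms.

Counts far below the predicted break number do not by themselves mean your staining failed. Report them as foci, without converting them to breaks. Recalibrate if you change the recovery time or imaging, or move to tagged strains or repair or chromatin mutants.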